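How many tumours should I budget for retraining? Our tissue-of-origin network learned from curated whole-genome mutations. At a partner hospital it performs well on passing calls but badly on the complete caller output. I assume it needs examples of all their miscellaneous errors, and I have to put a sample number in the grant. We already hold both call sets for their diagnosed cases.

False mutation calls often pile up in one sequence context, pushing predictions the same way across samples. Removing that single artefact can recover most of the lost accuracy, perhaps four-fifths, with every other failed call retained. Evidence for that fraction is narrow, so measure yours before budgeting. Compare failed, passing and training spectra within tumour types, drop the failed calls of the most inflated class, and rescore with the model unchanged. Confirm any recovery in held-out cases. Use full filtering for actual predictions, and you may need no retraining at all.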